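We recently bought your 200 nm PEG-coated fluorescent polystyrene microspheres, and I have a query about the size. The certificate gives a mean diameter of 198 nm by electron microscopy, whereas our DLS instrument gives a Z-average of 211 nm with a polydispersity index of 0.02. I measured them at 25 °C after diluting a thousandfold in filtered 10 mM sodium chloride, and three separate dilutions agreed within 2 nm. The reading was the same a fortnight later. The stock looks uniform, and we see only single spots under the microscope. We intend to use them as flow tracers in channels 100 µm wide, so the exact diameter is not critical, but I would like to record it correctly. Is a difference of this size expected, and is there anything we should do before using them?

Yes, a difference of this size is expected, and your results indicate a well-dispersed, stable sample. Electron microscopy measures the dried particle, on which the PEG is collapsed and barely visible. DLS measures the hydrodynamic diameter, including the hydrated coating, and weights larger particles slightly more heavily. An extra 13 nm, or about 6.5 nm per side, is consistent with those effects.

I would record both values: "Mean diameter 198 nm by electron microscopy (supplier's certificate); Z-average hydrodynamic diameter 211 nm, polydispersity index 0.02 (DLS, 10 mM NaCl, 25 °C, three dilutions)." Use 211 nm for any diffusion or drag calculations.

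No further treatment or testing is needed before use. For routine handling:

- Mix the stock by gentle inversion or brief vortexing, then dilute into filtered working fluid. Your thousandfold dilution is a reasonable starting point, adjusted to give well-separated spots.
- Store the stock at 2 to 8 °C in the dark, and do not freeze it.

The spheres will follow the flow well in 100 µm channels, with negligible settling. In water, Brownian motion moves them about 0.2 µm along each axis in 10 ms, so average over several frames or tracks when measuring slow flows.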